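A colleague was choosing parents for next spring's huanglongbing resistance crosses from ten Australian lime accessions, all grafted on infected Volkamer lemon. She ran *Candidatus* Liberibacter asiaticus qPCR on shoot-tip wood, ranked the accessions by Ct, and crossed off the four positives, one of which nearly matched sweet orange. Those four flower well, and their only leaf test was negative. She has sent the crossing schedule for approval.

This schedule could throw away four resistant parents. An infected rootstock probably delivers bacteria into the scion's phloem, where qPCR detects them alive or dead. Tip wood can consequently be positive, occasionally at sweet orange levels, on a plant whose leaves remain negative and whose budwood infects nothing. Even her strongest positive is unresolved.

Restore the four provisionally and assess all ten alongside sweet orange. Retest midribs and young flush, ideally over two years. From each plant, graft two 3–5 cm apical pieces onto healthy sweet orange, tip-prune the recipients at three months, and test their leaves at 12 and 24 months. Once propagation and crossing are finished, cut the scions to 5 cm above the union and assay new leaves 30 days later.

Remove a parent for reproducible leaf infection or transmission like that of the controls. Retain it when leaves, regrowth, and recipients stay negative while controls become positive. Continue checking retained parents with positive stems, since the evidence on such plants is thin and slight infection remains possible.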